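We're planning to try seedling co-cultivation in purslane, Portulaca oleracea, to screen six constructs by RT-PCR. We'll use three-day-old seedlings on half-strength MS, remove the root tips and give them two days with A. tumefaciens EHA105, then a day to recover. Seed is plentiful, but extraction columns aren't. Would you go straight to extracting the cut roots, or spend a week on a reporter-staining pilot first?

Best answer: Going straight to extraction means using the position of your cut as a map of expression. A manipulation can raise the success rate without determining where success occurs. The whole specimen is exposed, and its parts may differ greatly in how readily they respond.

Your cut roots could be among the parts that respond least. In ice plant seedlings of the same age, with the same strain, tip removal increases transformation, but the GUS signal is mostly in cotyledons and roots have none that staining can detect. Tissue susceptibility may be responsible, though that remains a guess. Purslane could behave differently. If it doesn't, you might spend your columns on six negatives and discard good constructs.

Do the pilot. For ice plant the advice is to harvest cotyledons despite wounding the root, and for purslane you need to establish the equivalent. Infect a few dozen seedlings with intron-containing GUS, which the bacteria can't splice, keeping the strain, age, timing and preferably the promoter the same as in your screen. Stain them intact after recovery and count positives separately for roots, hypocotyls and cotyledons. That should reveal which organ to take. Then weigh a few spares of that organ, divide your target mass by the mass per seedling, and freeze pools of that size, staying below column capacity.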